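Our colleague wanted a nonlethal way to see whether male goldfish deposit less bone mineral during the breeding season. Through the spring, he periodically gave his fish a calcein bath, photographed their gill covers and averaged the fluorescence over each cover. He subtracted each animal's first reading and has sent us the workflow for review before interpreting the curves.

Taken at face value, these curves could report skin changes as bone changes. Breeding male goldfish grow keratinized tubercles on their gill covers. On zebrafish jaws, dead tubercle caps take up calcein, go dark within a day through shedding, and stain again after 7–14 days. Subtracting a first reading cannot cancel that variation.

He should remeasure only areas that stay clear of tubercles and their glow all spring, or isolate bone by confocal depth. Goldfish staining and timing may differ, so he should inspect labeled sections and follow some tubercles daily.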